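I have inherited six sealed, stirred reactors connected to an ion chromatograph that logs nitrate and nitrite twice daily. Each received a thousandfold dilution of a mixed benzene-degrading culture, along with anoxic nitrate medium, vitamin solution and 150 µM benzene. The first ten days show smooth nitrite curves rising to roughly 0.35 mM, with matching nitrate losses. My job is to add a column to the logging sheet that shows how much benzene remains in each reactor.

I could fill that column by dividing nitrite by 15, or about 10 with biomass, and subtracting from the dose. But that assumes benzene supplies the electrons. After such a dilution, organisms that cannot degrade it may grow first, apparently on vitamins, and make several tenths of a millimolar nitrite. Frequent logging cannot identify the donor. For now, my entry will read, "Nitrate reduction is under way, and probably nearly all the benzene remains."

Would subtracting a baseline rescue the calculation? It would not, because nitrite accumulates more slowly once benzene degradation begins. The theoretical yield could then understate removal severalfold.

Above all, I need gas chromatography on every reactor, since identical starts can give very different lags. I will also set up replicate bottles with uninoculated, benzene-free and vitamin-free controls.

For each vessel, I will plot nitrite against nitrate consumed and look for the slope dropping below one. A second plot, of benzene against nitrite, will show whether removal starts at that bend. I cannot borrow a threshold from someone else's medium. Then I will compare vessels at the same degradation stage, whatever their age.

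Total growth will not tell me whether the degraders are multiplying. I will multiply cell counts by copy-number-corrected 16S fractions and see which populations follow benzene loss, with Peptococcaceae as candidates.

Finally, I will balance electrons. Assuming denitrification, the amount accepted is 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). The excess over benzene-free controls should be comparable to 30 per benzene lost, less what goes into biomass. Similar nitrite without benzene would point to other donors.

The vitamin explanation rests on timing, so my vitamin-free bottles will help test it. A dense, active inoculum or a medium without organic additives might show little of this early phase.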